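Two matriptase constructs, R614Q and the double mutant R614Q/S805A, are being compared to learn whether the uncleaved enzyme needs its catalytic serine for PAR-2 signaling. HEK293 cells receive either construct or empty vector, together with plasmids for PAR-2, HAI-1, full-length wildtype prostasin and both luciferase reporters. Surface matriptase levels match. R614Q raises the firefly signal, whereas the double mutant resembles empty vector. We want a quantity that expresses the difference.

Firefly output reflects pathway activity multiplied by transfection yield, and Renilla estimates that yield. Their ratio, R, therefore tracks signaling. Dividing out the background gives F = R(variant) / R(no matriptase), with prostasin held constant.

An F near one indicates lost function provided the stimulus suits the variant. That premise can fail when zymogen-locked matriptase receives soluble prostasin. Here the cells express full-length, active prostasin, which is membrane-anchored, and R614Q responds. The premise holds, so calculate F and read it as usual: signaling by the zymogen requires its catalytic serine.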